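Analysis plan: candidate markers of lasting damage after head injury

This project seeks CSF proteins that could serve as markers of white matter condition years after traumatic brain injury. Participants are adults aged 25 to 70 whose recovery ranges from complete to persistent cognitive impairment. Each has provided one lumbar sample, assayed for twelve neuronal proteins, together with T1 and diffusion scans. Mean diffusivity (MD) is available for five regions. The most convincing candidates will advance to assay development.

A quick ranking by correlation with MD could promote proteins that mainly track ventricular size. Ventricles often enlarge after injury, which may dilute CSF proteins and simultaneously raise MD by mixing fluid into tissue voxels. The resulting association can persist after anisotropy thresholding and adjustment for white matter volume. No candidate will therefore advance until these steps are complete.

1. We will segment total ventricular volume and intracranial volume from the T1 images.
2. We will regress the former on the latter and define V as the standardized residual. We will tabulate its relationship with each protein and each regional MD.
3. For all sixty protein and region pairs, Model A will be MD ~ protein + age + sex + time since injury. Model B will add V. Both will use only participants with complete data for Model B, and no protein's result will stand in for another's.
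4. Our principal output will be the two protein coefficients, their 95% confidence intervals, and the attenuation, 1 − (coefficient B / coefficient A). A change in significance alone will not decide anything, because adding V may reduce precision.
5. We will repeat the comparison after excluding participants with cognitive impairment.

Associations that keep their size will be reported as independent of ventricular size. Those that weaken substantially will be reported as inseparable from ventricular enlargement. We will not label them spurious, because real tissue loss also expands the ventricles. If V cannot be obtained, we will list dilution and partial volume as untested explanations.

This precaution rests on limited evidence from aging, and its importance after injury is uncertain. We will explore the two proposed mechanisms by recomputing MD within eroded masks and by normalizing concentrations to a reference protein.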